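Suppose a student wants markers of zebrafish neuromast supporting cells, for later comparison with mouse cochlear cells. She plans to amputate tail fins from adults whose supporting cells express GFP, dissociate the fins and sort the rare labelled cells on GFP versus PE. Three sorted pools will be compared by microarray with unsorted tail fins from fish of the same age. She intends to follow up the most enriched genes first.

Question 1. When can the top of a sorted-cell ranking point to the wrong organ?

It can do so when rare cells are sorted from whole larvae and compared with whole-animal RNA. For neuromast and olfactory accessory cells measured against mixed-stage larvae, pancreatic enzymes can lead despite GFP-versus-PE gating, with real markers around rank 100 or below. The explanation may be pancreatic cells passing the gate, or carried-over material judged against a younger reference. That design calls for an elastase check against same-age larvae and a search well down the list.

Question 2. Does that concern apply to her experiment?

It does not. Her starting material is amputated tail fin, which contains no pancreas. There are no pancreatic cells to enter the gate and none to release RNA into the suspension. Her reference is also fin, from fish of the same age. An elastase assay would settle nothing useful, there are no viscera to remove, and she has no pancreatic block to search past.

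Question 3. How should she proceed?

She should set the gate using fins from reporter-negative fish, as for any fluorescent sort, and exclude dead cells and doublets. She should then collect her three independent pools, prepare sorted and reference RNA in the same way, normalize the arrays and rank the consistently enriched genes by fold change.

Next she should confirm that known supporting-cell markers are enriched and read through the annotations of the leading genes. A gene also expressed elsewhere in the fin will have a modest ratio, so she should not score it as absent when she turns to the mouse data. In situ hybridization on intact fins will show which cells contain each candidate transcript, something qPCR on sorted RNA cannot do.

Her plan is sound, and she should start with the most enriched genes and work downward.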